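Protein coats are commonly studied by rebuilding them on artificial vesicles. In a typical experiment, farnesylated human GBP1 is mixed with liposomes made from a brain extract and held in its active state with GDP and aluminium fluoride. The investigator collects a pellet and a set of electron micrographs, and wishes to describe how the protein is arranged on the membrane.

The customary choice is any anionic extract, but charge does not ensure binding. With Folch fraction I, GBP1 mainly buries its farnesyl groups in free discs and stacks, which also pellet. Supplementary phosphatidylserine or PI(4,5)P2 does not help. Use brain polar lipid extract, or add 25% cholesterol to Folch. Accept a coat only when a fringe about 28 nm thick outlines the vesicles and activation increases FRET between labelled protein and lipid. Because laboratories report mixed outcomes, test each batch beside polar extract and a liposome-free control.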